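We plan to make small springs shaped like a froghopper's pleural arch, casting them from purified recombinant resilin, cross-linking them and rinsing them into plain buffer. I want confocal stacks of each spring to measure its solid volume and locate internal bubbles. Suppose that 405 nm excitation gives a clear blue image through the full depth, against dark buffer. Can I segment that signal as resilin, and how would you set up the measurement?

Yes, segment the blue signal as resilin. That reading goes wrong in the real pleural arches of adult froghoppers and planthoppers, where chitinous cuticle also fluoresces blue at 405 nm and resilin is mapped with Acridine Orange instead. Your springs share the shape of those arches, but they are cast from purified protein and contain no cuticle. The only boundary you need lies between resilin and dark buffer or bubbles, so a stain would add nothing to the identification.

Keep the springs in the same buffer throughout, since swelling or drying would change their volume. Set the laser power and gain so that the brightest regions are not saturated, and hold those settings for every spring. Collect stacks that extend just beyond the top and bottom surfaces, with sections close enough to resolve the smallest bubbles you care about.

Choose a threshold between the buffer level and the gel level, and apply the same rule throughout. Record enclosed dark spaces as voids, then multiply the number of bright voxels by the calibrated voxel volume and report that as resilin volume.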